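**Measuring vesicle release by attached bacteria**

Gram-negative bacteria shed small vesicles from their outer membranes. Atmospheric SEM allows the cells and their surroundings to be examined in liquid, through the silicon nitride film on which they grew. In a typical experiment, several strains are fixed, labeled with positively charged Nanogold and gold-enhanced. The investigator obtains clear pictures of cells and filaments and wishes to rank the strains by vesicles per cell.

Before vesicles are counted, their membranes must be counterstained. Although cationic gold is attracted to negatively charged membrane, it can leave vesicles barely visible, probably because so small a surface holds little metal. An excellent picture of the cells may therefore conceal a large difference between strains.

The counterstain loads the lipid itself. Osmium binds the membrane, thiocarbohydrazide anchors a second deposit of osmium, and uranium and lead strengthen the contrast.

The work takes two days and requires a fume hood. Use room temperature except where indicated. Each water wash below can start as three three-minute changes of distilled water.

1. Fix in 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate (pH 7.4) for 30 minutes, and rinse.
2. Incubate in 6 µM cationic 1.4 nm Nanogold for 20 minutes, wash, gold-enhance for 10 minutes, and wash again.
3. Rinse in 0.15 M cacodylate with 2 mM calcium chloride (pH 7.4).
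4. Stain for 20 minutes in that buffer containing 2% osmium tetroxide and 1.5% potassium ferricyanide, and wash.
5. Treat with filtered 1% thiocarbohydrazide for 20 minutes, and wash.
6. Add 2% aqueous osmium tetroxide for 30 minutes, and wash.
7. Hold overnight at 4 °C in 2% aqueous uranyl acetate, and wash.
8. Finish with 0.4% lead citrate for 2 minutes, and wash.
9. Image under about 10 mg/mL glucose, a radical scavenger, at 30 kV and up to about 20,000×.

Verify detection using purified vesicles with and without counterstain. A stained medium-only dish identifies precipitates, and negative-stain TEM confirms budding. Express counts per cell and per 100 µm². They cover only roughly 2–3 µm above the film, so total release needs a supernatant assay.

The supporting evidence is qualitative and limited to one species. It is not known how many vesicles remain unseen or whether any step is dispensable.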